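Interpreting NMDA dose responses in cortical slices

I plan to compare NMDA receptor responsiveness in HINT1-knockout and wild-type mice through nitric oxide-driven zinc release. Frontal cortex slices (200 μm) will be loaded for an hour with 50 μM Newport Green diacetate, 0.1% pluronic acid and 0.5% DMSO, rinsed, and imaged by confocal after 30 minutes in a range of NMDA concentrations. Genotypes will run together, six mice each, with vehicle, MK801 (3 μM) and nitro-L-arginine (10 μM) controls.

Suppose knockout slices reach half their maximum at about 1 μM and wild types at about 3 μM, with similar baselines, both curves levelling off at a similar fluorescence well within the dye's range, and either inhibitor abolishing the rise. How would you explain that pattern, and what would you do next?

Consider what a neuron in your slice goes through. It is cut, spends an hour taking up dye in a little DMSO and pluronic, is rinsed, and then sits in NMDA for half an hour. Calcium enters, nitric oxide synthase switches on, and nitric oxide frees zinc from protein thiols. Your image records the accumulated result, so the first question is whether the cell is still signalling or is simply injured.

Prolonged NMDA can be excitotoxic, and your inhibitors could block that too. However, your half-maximal concentrations are low for injury over 30 minutes in an oxygenated slice. To create the shift, damage or dye loss would have to cut the knockout response short or leave those slices stressed beforehand. You would then expect a lower plateau, a falling curve or an altered baseline, and you see none of these. Unequal loading is similarly unconvincing, since it would mainly scale the signal, and the shared plateau is not dye saturation.

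The more relevant limit is that several steps lie between receptor and fluorescence. Stronger coupling to nitric oxide synthase, or more readily released zinc, could move the curve leftwards without any change in NMDA affinity. That affects where you place the mechanism, but leaves the sensitivity difference intact.

I would read your result as a roughly threefold increase in the sensitivity of the NMDA receptor, nitric oxide and zinc pathway in knockouts, with unchanged maximal output. It fits HINT1 normally restraining that pathway, and the inhibitors support dependence on both the receptor and nitric oxide synthase. Next, run a nitric oxide donor dose response with MK801 present, including a TPEN condition to confirm the zinc signal. Matching donor curves would place the difference at the receptor or its coupling to the synthase, and NMDA-evoked current recordings would separate those two. A persisting shift would point downstream.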